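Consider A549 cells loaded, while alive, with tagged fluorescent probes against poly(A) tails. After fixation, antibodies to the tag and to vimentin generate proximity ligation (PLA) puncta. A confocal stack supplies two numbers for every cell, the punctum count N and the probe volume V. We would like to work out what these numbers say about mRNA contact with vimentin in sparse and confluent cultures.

If C labeled contacts are each detected with probability p, then N ≈ pC, ignoring background. Paraformaldehyde can lower p, even in cytoskeletal buffer, while V and vimentin staining remain unchanged. Neither therefore reveals the loss.

Matched cultures share C/V, so their ratio of N/V under two fixatives estimates relative detection. Since hybridization is already over, choose whichever maximizes specific N/V while preserving V and filaments.

For vimentin, start with methanol for 10 minutes, then acetone for 2. Evidence across antibodies is lacking, so measure that ratio yourself, using untagged probes to establish background.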